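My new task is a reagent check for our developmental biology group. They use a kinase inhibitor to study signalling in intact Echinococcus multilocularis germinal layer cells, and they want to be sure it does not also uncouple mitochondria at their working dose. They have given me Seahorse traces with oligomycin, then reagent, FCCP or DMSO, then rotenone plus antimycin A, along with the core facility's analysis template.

The template will subtract the final rate as non-mitochondrial, but these cells may keep respiring despite rotenone and antimycin A. That could hide uncoupling and wrongly clear the reagent. The evidence comes from a single laboratory, so I will check inhibitor against vehicle, with stocks validated on mammalian cells.

If nothing drops, I will skip the subtraction and divide each well's rise after the test injection by its rate immediately beforehand. DMSO and FCCP will provide my comparisons. I will call an increase uncoupling only if TMRE also shows depolarization.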